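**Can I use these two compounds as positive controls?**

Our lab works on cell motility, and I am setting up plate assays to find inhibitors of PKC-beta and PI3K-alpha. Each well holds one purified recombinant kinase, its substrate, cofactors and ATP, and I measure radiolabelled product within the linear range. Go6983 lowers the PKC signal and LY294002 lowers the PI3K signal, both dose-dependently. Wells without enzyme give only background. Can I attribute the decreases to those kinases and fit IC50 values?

You can. This pair needs caution when it blocks something in living cells, such as elongation or migration. Both compounds reportedly affect L-type calcium channels, so a single off-target can make two kinases look necessary, even with reproducible results and reduced phosphorylation. There you would try unrelated inhibitors, pathway activators and channel blockers before naming either kinase.

Your wells contain one purified enzyme, and you count its product directly. There is no channel for the compounds to act through, so the standard analysis is appropriate.

For each well, calculate percent activity as 100 × (sample − blank) / (vehicle − blank), using the wells without enzyme as the blank. Keep DMSO constant across the dilution series and cover both plateaus. Fit a four-parameter logistic curve against log concentration, and report the IC50 from independent runs. Give the ATP concentration too, because both compounds compete with ATP and will look weaker as it rises.

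Then include a fully inhibiting dose of the matching compound on every screening plate as your positive control.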